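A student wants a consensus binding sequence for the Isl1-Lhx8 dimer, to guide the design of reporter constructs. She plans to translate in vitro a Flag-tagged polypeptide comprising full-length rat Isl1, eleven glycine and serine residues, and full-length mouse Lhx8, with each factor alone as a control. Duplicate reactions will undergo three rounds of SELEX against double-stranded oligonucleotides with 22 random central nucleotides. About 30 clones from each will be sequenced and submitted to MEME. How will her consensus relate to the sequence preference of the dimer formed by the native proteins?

The tether is the obvious thing to question, since it could impose a pairing or geometry. But Isl1 and Lhx8 already associate, through the Lhx8 LIM domains and a binding segment near the Isl1 C terminus. Eleven glycine and serine residues span up to roughly 4 nm, and the full-length proteins add flexible regions of their own. The linker should therefore favour the natural contact without fixing the homeodomains in place. The rat and mouse homeodomains are so conserved that mixing species is immaterial.

The other components could also select DNA. The Flag antibody, beads and lysate proteins may retain some oligonucleotides, but they would have to outcompete specific homeodomain binding over three rounds. That is unlikely, and the same motif would appear in the single-factor controls. The small acidic tag is unlikely to alter base recognition.

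The buffer matters because LIM domains need zinc. Prolonged exposure to strong chelation could leave two tethered but unpaired homeodomains. Ordinary brief binding steps are unlikely to do this, though she should keep EDTA low and include a reducing agent.

Her consensus should be a good approximation of the native dimer's preferred high-affinity site, probably an A/T-rich sequence with TAAT-type cores. Thirty clones per reaction will reveal the dominant motif while missing weaker variants. If it recurs in both duplicates and differs from the single-factor motifs, she can build reporters from it, comparing intact and mutated sites with separately expressed Isl1 and Lhx8, alone and together.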